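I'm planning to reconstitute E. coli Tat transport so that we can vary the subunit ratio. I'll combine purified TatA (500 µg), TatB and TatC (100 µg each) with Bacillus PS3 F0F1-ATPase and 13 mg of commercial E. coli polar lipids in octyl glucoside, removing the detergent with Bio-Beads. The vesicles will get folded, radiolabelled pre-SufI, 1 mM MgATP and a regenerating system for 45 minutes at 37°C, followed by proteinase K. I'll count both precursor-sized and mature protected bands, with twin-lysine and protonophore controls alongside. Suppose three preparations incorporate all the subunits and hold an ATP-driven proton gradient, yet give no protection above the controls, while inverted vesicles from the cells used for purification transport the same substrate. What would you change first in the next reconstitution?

The active inverted vesicles show that your pre-SufI is competent and that the cells make working Tat proteins. Energy is an unlikely problem, since external ATP drives protons into the lumen, giving the right polarity, and your gradient holds. Missing signal peptidase shouldn't hide transport either, because you count protected precursor. Random orientation would reduce the yield, but should leave some receptors facing outward.

Assembly is harder to dismiss. Octyl glucoside could disrupt TatBC contacts, and incorporation doesn't prove that a receptor has formed. The ratio worries me less, since you have roughly comparable molar amounts of TatB and TatC with a generous excess of TatA. I would expect an imperfect ratio in that range to give weak transport rather than none.

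There is also something your two routes from the cell may both discard. Protein purification selects for the Tat subunits, while making polar lipids selects for molecules that enter an organic solvent. A membrane component with a long, hydrophilic sugar chain could be washed off the proteins and also be left in the aqueous phase or interface during lipid extraction. Inverted vesicles undergo neither separation and would keep it.

The E. coli inner membrane contains just such a molecule, the glycolipid MPIase, and you shouldn't assume that commercial polar extract supplies it. It helps hydrophobic protein segments enter the bilayer while keeping them from aggregating, so it could plausibly help the SufI signal peptide reach TatBC productively. Without it, you could have every subunit present in a sealed, energised vesicle and still leave all the substrate outside for proteinase K. I am fairly confident that your mixture is depleted of it, though only moderately confident that this explains the failure.

I would first add purified MPIase to the lipid and detergent mixture before the Bio-Beads, titrating from zero to a few percent of lipid mass while holding the protein amounts fixed. Recheck the gradient in the supplemented vesicles, and confirm that any new protected band disappears when detergent accompanies the protease, since a molecule that binds the precursor might shield it without transporting it.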